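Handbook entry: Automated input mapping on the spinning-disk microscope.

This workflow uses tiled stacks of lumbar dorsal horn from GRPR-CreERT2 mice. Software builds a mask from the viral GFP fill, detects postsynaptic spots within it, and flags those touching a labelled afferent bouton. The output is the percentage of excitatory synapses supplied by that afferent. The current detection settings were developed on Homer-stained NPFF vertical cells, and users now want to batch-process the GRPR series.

The cells inside the mask are now GRPR neurons, which changes the marker you need. Homer reportedly works on NPFF cells, but many GRPR cell synapses show almost none, despite well-stained neighbours and undiminished Homer1 mRNA. A spot detector will miss them just as a person would.

1. Supply a genetic synapse label, because lowering the threshold also admits background. Combine AAV9-hSyn-flex-PSD95-tagRFP (5 × 10⁹ genome copies) with AAV8-CAG-flex-GFP (2.6 × 10⁸) per 300 nl.
2. Deliver this at 30–40 nl/min, 400 µm lateral and 300 µm deep, to reach the dorsal horn.
3. Activate CreERT2 with tamoxifen four to five days later. Allow roughly 18 days from surgery for expression, then perfuse with 4% formaldehyde.
4. Stain 60 µm sections for GFP and the afferent marker, keeping red free for tagRFP. Add Homer to a subset to estimate how many tagged sites it misses.
5. Image at 63×/1.4 in 0.3–0.5 µm steps. Use Airyscan if adjacent spots merge.
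6. Mask only doubly labelled dendrites, since some cells take up one vector. Most spines should hold a red spot. Homer without tagRFP usually means that vector is absent.
7. Detect tagRFP in spines and shafts with the afferent channel off, to prevent bias. In tangled areas, take one spot per 3 µm grid square by a fixed rule, gathering at least 100 per region over several regions and sections per mouse.
8. Restore the afferent channel and divide contacted spots by sampled spots. Label this population fraction as band-specific if tiles cover only the termination zone, because dendrites extend further.
9. Verify that spots face glutamatergic boutons and that spine density matches fill-only controls. Added PSD95 can alter synapses, and complete detection is unproven.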